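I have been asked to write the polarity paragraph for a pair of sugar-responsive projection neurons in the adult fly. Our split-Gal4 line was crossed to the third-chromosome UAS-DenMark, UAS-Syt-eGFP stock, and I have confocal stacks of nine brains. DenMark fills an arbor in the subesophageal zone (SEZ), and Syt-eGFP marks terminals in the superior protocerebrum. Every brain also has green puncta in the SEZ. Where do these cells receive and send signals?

It is tempting to call the SEZ arbor mixed, but this reporter can give aberrant green staining there with unrelated drivers. Our clean line is no protection, and nine matching brains all carry the same reporter. The evidence for the artifact is only qualitative, so I need to test our stock.

I will cross it to flies without Gal4, then stain and image the progeny alongside fresh experimental brains at identical settings. Omitting the primary antibody would not reveal unwanted GFP. I will also map the cells separately with a membrane marker. Puncta will count only if they follow those branches in single optical sections and clearly exceed the range among controls at that location. Blank controls would remove this concern, while a matching pattern would leave local output unproven rather than excluded.

For now I will write: "Labeling suggests input in the SEZ and output in the superior protocerebrum. SEZ puncta were not interpreted as output because the reporter can label this region aberrantly."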